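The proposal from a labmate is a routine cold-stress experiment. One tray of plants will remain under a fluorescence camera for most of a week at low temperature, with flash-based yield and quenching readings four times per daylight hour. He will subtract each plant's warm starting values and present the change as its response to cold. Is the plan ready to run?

The plan needs a slower starting schedule and another group of plants. Subtracting the warm values leaves the combined effect of cold and repeated measurement, with no way to separate them. That matters because saturating-pulse readings taken more often than hourly reportedly inhibit chilled Arabidopsis substantially. The finding is preliminary and unexplained, and he will have to check whether it holds for his plants and settings.

He should drop to hourly daytime readings and add a matched tray under the same cold and light, spared the daytime flashes and any dark periods. Both trays must run at once, since ΦPSII and Fv/Fm differ between runs even in the same chamber. He should then compare predawn Fv/Fm, end-of-run ΦPSII and growth. Smooth traces are no substitute, as the effect has no established appearance.

If the regularly read tray performs worse, he should try spacing readings further apart and repeat the check. I would approve the hourly, two-tray design now, and quarter-hourly readings only once they show no penalty in such a test.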